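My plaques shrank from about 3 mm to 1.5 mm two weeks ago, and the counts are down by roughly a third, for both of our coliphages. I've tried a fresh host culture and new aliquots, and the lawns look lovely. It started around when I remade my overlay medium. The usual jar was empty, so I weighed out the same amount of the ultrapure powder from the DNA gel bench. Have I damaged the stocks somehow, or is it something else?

Your stocks are very probably fine. The powder on the DNA gel bench is almost certainly agarose, which makes a firmer gel than the same weight of bacteriological agar. A firmer overlay probably slows phage spread, giving smaller plaques and leaving some too tiny to count. That fits the timing, the healthy lawns and both phages changing together.

You can confirm it and fix it in one overnight experiment:

1. Check the jar's label, and borrow some of your usual agar if you can.
2. Make overlays with agar at your original concentration and at 0.2%, 0.3% (3 g per liter) and 0.5%. Use the same broth and supplements throughout, and include your current batch for comparison.
3. Plate the same phage dilution in duplicate with each, aiming for about 100 plaques. Use one host culture, one overlay volume and one batch of bottom plates so that only the gel differs. Let soft overlays set for 30 minutes, longer for 0.2%, and incubate them lid up if they tend to slide.
4. Compare sizes and counts after your usual incubation. If your original recipe brings back the 3 mm plaques and the old titer, you have your answer.

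Going back to agar is the simplest fix, and your original concentration keeps your results comparable with earlier ones. Diluting the agarose to 0.3% may help while you wait for more, but it can still give smaller plaques and lower counts than equally dilute agar.

Even agar at the conventional 0.5 to 0.75% can undercount, sometimes severalfold, though this may not hold for your phages. If the softer plates consistently give more plaques, switch to a concentration where the count has leveled off, starting with 0.3%, then keep that recipe fixed.

If the fresh overlays work but you find the jar was agar after all, suspect a weighing or recipe slip in that batch. In particular, check whether you left out the calcium or magnesium you normally add, since many coliphages need it to infect efficiently. If every overlay still gives small plaques, try freshly poured bottom plates, as dry ones draw water out of the top layer.

Treat the last two weeks' titers as probable underestimates, and repeat any that you used to set an MOI or plan to report.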